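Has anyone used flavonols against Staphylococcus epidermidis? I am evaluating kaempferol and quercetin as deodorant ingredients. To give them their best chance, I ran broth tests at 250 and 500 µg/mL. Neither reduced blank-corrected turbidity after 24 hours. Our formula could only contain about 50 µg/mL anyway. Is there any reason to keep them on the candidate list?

Yes, because failure at 250 does not establish failure at 50. In S. aureus, some flavonols can lose their effect at only two to four times the MIC. Aggregation or precipitation may be responsible, but the cause is unproven. Findings vary between labs and may not carry over to S. epidermidis, so test your organism directly.

Prepare doubling concentrations of each ingredient from 8 through 512 µg/mL, all with equal solvent and each with a cell-free blank. Keep the high end, since some compounds need it, and skip no steps, since activity may occupy a single dilution.

Score every concentration separately using 100 × [1 − (test − compound blank)/(solvent control − medium blank)]. Follow up roughly 50% inhibition or better wherever it occurs. If stronger doses perform worse, repeat the series and record OD600 hourly for a day.

The MIC is the lowest dose that repeatedly prevents growth, so dilute further if 8 works. Record higher doses that fail, too, because a narrow effective range would matter in a product that concentrates as it dries.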